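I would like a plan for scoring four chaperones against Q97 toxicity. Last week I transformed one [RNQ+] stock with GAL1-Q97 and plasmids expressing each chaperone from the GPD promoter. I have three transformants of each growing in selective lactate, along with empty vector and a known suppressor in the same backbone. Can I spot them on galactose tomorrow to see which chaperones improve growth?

Yes, spot them straight from lactate. Direct spotting can miss suppressors when they and Q97 both depend on galactose, because aggregation gets under way before the suppressor has had time to work. An overnight galactose preculture helps in that arrangement. Your GPD promoter is constitutive, so the chaperones will already be present when Q97 appears.

Bring the growing cultures to the same density, make tenfold dilutions, and spot equal volumes on selective galactose and glucose. Put both controls on every plate, incubate at 30°C, and photograph the strains at matching times. The glucose spots should be comparable, since Q97 has not been induced. If one strain lags there, check its loading and whether the chaperone itself slows growth.

Call a chaperone a suppressor if its independent transformants consistently grow at higher dilutions than empty vector on galactose. Confirm by retransformation and check that Q97 is still made. Also compare Rnq1 in supernatant and pellet fractions, because continuous chaperone expression can remove prion seeds, which would change how you explain the rescue.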